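**Planning replicates**

A small peak appears at the spliced position when plant bZIP60 is amplified by PCR, even from genomic DNA, which contains no spliced molecules. A double hairpin probably causes the miscopying. The peak returns in every repeat, and template-free blanks stay clean. When a method manufactures something resembling its target, repetition simply manufactures it again. Exposing it takes a sample that has everything except the true source of signal.

**Exercise**

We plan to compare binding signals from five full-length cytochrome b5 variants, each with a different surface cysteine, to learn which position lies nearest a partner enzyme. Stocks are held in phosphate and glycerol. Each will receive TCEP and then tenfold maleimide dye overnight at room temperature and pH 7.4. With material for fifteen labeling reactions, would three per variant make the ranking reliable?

**Solution**

The long incubation, like the PCR, can create a misleading product every time. Maleimide slowly labels lysines, which all five variants share, and lysine-labeled b5 still responds to binding. Triplicates could agree closely while differences between positions are blurred or misranked. The counterpart of genomic DNA is cysteine-free b5. Subtracting its signal won't rescue the comparison, however, because variants may also differ in how much thiol is free.

Some form disulfide dimers that are inexplicably resistant to TCEP. Before spending any reactions, examine every variant on a nonreducing gel, untreated and after 30 minutes in 10 mM DTT, adjusting until only monomer remains. Desalt thoroughly and label without delay, using fivefold dye for two hours. Include cysteine-free protein, which should stay nearly unlabeled. Map the dye to the cysteine peptide in each variant, and then spend the remaining material on replicates.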